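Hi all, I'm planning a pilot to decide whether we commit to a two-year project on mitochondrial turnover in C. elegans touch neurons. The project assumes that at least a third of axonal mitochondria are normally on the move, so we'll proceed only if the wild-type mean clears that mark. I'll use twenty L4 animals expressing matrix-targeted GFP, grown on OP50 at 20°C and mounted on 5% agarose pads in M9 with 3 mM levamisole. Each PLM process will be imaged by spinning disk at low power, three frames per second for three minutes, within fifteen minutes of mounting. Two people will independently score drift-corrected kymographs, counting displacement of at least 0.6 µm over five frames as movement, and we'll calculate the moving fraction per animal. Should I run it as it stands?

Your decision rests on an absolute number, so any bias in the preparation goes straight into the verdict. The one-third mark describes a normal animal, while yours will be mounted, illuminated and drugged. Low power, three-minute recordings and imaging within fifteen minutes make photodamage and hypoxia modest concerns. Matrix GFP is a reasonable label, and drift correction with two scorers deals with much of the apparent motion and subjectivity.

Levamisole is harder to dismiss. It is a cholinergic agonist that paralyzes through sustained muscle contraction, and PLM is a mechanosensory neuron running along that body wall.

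Could either verdict be trusted with the drug present? A pass would be safe only if levamisole cannot raise the moving fraction, and a failure only if it cannot lower it. Transport responds to a neuron's activity and energy state, but that gives me no guarantee in either direction, and your design has no untreated animals to supply one.

The direction is purely a matter of observation. For this neuron, stage and dose, levamisole roughly doubles the moving fraction compared with drug-free restraint, for reasons that remain unknown. Your main danger is therefore a false go-ahead, with treated worms clearing a third when normal ones would not.

Change the mounting before you run it. Hold the twenty animals with polystyrene beads on roughly 10% agarose, leave out the levamisole, and base the decision on their mean. Undrugged worms can twitch, so confirm that stationary mitochondria stay below your displacement threshold after drift correction. Also record slower sustained runs separately, because 0.6 µm over five frames demands about 0.4 µm per second and could leave real movers uncounted. Mechanical restraint is still not free movement, but it removes a bias large enough to reverse your decision.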